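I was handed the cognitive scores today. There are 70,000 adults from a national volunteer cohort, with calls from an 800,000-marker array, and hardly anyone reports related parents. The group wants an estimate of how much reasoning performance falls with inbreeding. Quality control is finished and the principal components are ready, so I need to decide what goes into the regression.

F_UNI would be quickest, but the likely culprits are rare recessives. Accidental homozygosity at common SNPs would just blur my predictor, multiplying the slope by about var(F_ROH)/var(F_UNI). That hurts most in people this outbred.

I'll use F_ROH instead, totalling each person's homozygous runs over 1.5 Mb and dividing the kilobases by 3,000,000. Those stretches capture the untyped rare alleles. Then I'll regress scores on it with age, sex and ten components. Not every lab finds this advantage, so I should fit both coefficients together and see which keeps the effect.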